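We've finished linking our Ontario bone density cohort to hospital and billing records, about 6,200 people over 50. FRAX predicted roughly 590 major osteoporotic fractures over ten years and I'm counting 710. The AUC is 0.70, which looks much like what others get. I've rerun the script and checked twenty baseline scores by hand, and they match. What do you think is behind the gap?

I'd suspect the fracture count first. Your observed to expected ratio is 1.20 (95% CI roughly 1.12 to 1.30), so chance is unlikely, and neither the AUC nor your hand checks test the outcome definition.

1. You may be counting more than FRAX predicts. Count each person once, within ten years, for hip, clinical spine, forearm or humerus fractures only. Exclude high trauma and pathological fractures.
2. Billing claims may be turning old or suspected fractures into new ones. Use a validated definition, typically hospital admission for hip and repeat claims or a procedure code for forearm, with about six months' washout for the same site.
3. Baseline risk factors may be incomplete. Unknown parental hip fracture or prior fracture entered as "no" lowers predictions while still passing a hand check. Recover what you can from earlier records and impute the rest.
4. The gap may be real, since referred patients carry risks that FRAX omits, such as falls and diabetes. Its yes/no fracture input also tends to understate risk after clinical vertebral or multiple fractures, even old ones. Check those groups separately, though they would probably explain only a small part of your gap.

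After confirming one event per person, compare hip fractures alone with FRAX hip predictions, because hips are reliably coded. If they agree, review about 50 spine and forearm cases against imaging reports. If hips are also 20% high, look to the last two causes. Should the gap survive, report it as underprediction, with calibration by risk decile and death as a competing event.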